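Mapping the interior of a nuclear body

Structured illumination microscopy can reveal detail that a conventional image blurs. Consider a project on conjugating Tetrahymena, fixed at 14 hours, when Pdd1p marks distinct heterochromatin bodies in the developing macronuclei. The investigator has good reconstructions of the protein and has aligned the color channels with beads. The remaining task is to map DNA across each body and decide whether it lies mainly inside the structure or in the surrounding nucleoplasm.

Most microscopists would first add DAPI and draw a line profile. The profile would dip at the body, suggesting a cavity. Yet these structures stain intensely with an anti-DNA antibody, and the likeliest explanation is concentrated DNA that binds DAPI poorly. Finer resolution cannot repair a labeling bias. Nor is changing dyes a dependable remedy, since the mechanism is unexplained.

Make the map with a sequence-independent antibody to double-stranded DNA, raised in a different host from anti-Pdd1p. Vary its concentration and the permeabilization until contrast is stable. This matters especially at high resolution, where poor penetration can resemble a shell of DNA. Define boundaries from Pdd1p, then compare antibody and DAPI profiles along identical lines. In confocal sections, check the direction of the contrast by dividing background-subtracted body intensity by background-subtracted nucleoplasmic intensity.

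The antibody signal should survive RNase and vanish with DNase or omission of the primary. Support it with fluorescence in situ hybridization for a repeated eliminated element, hybridizing before immunostaining. This interpretation rests on qualitative imaging, and antibody binding depends on access and conformation, so the map does not give absolute concentrations.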